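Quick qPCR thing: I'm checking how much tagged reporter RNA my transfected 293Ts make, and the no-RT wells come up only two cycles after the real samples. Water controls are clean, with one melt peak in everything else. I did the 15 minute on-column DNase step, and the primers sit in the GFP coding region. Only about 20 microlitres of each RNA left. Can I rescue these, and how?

Yes, they can very probably be rescued. The likely culprit is leftover transfected plasmid, which often survives on-column DNase. A two-cycle gap means roughly a quarter of your signal is DNA, so digest again in solution.

1. Take 10 µl of each RNA and keep the rest at −80°C.
2. Using a TURBO DNA-free kit, bring it to 30 µl with buffer, water and 1 µl of enzyme, diluting further if RNA exceeds 200 ng/µl. Incubate for 30 minutes at 37°C, add another 1 µl and repeat.
3. Add 0.2 volumes of inactivation reagent, mix for five minutes, spin and recover the supernatant. Avoid the pellet, which inhibits downstream reactions. Ordinary DNase I followed by a small-volume cleanup column also works.
4. Repeat the RT and no-RT reactions with equal input. Aim for a gap of at least five cycles (about 3% DNA), ideally seven or more.

If the gap stays small, cut the plasmid with a restriction enzyme that has a site inside your amplicon, then repeat the DNase. Check a housekeeping transcript too, since a late signal there suggests poor RT or degraded RNA.

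Next time, transfect less plasmid, wash the cells before lysis and include the in-solution digest from the start.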